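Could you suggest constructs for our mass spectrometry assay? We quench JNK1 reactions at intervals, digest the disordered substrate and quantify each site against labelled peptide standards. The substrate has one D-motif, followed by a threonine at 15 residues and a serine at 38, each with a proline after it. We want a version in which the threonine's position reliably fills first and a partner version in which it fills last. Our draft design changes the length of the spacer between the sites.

I would spend those constructs on the sites themselves. Within roughly 13 to 43 residues after the D-motif, being closer gives little advantage. JNK1 generally modifies serine faster than threonine, and the neighbouring residues can strengthen or overturn that preference. Reading the reaction by mass spectrometry changes none of this.

1. Keep positions 15 and 38. A site placed before the motif would be strongly suppressed and might not finish.
2. Give both sites the same flanks, retaining the prolines and enough distant sequence differences to distinguish the digested peptides.
3. Put serine at 15 and threonine at 38 to make position 15 early. Exchange just those residues to make it late.
4. Obtain matching standards, fit occupancies to p(t) = 1 − exp(−kt), and compare k_fast/k_slow in both versions.
5. If the order stays put, suspect remaining flank bias and exchange the whole local segments.

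This guidance rests mostly on one scaffold, and other laboratories report mixed findings. Test the reversal directly, and include one spacer variant to see whether distance matters in yours.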